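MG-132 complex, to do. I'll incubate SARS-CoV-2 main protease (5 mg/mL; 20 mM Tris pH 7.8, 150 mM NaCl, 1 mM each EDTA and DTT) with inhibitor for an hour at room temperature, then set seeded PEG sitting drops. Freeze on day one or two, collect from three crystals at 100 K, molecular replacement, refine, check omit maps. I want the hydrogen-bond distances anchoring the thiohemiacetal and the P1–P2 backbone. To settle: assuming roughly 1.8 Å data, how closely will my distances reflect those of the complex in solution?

A well-occupied, ordered inhibitor at 1.8 Å should give anchoring distances close to their solution averages. I estimate an uncertainty of roughly 0.1–0.2 Å per distance, enough to identify hydrogen bonds but not to rank ones differing by a tenth of an ångström. These will be donor–acceptor distances, since hydrogens won't be visible. Cooling to 100 K usually changes such contacts by no more than that uncertainty.

Could a neighbouring molecule in the lattice impose a different pose? It would have to displace the very atoms I'm measuring, and these are the most firmly held. The thiohemiacetal carbon is bonded to the Cys145 sulfur at about 1.8 Å, the P1 and P2 leucines sit in S1 and S2, and the intervening backbone lies within the cleft. The complex also forms in solution before any lattice exists. Weak packing contacts could readily turn the exposed benzyloxycarbonyl cap or P3 side chain, but those can move without dislodging the anchored end. Gln189, on the flexible rim, could shift too, although any contact it makes with the P2 NH probably comes and goes in solution anyway.

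I'll measure from the thiohemiacetal oxygen to the backbone nitrogens of Gly143 and Cys145, or to His41 if the omit density shows the other configuration. I'll also measure from the P1 nitrogen to the His164 carbonyl oxygen, and from the P2 nitrogen to the Gln189 side chain or bridging water, where ordered. Direct hydrogen bonds should fall around 2.7–3.3 Å. Each will be reported to 0.1 Å, with its range across the three crystals.

Packing is unlikely to alter this buried, covalently tethered core. I can take its distances as representing the solution complex to roughly 0.2 Å, and the drops can go ahead as planned.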